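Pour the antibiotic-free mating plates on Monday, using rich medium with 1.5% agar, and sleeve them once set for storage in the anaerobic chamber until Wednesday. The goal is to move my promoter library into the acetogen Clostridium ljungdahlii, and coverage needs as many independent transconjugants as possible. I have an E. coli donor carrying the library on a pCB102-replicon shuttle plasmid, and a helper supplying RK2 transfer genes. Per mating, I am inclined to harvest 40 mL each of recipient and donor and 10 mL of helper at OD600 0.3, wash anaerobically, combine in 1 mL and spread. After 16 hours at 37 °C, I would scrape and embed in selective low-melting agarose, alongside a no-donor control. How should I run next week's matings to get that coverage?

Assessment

Oxygen left in the plates could harm the recipient. It diffuses through 4 mm of agar in a few hours, however, and although a sleeve and the plastic dishes slow its removal, two days in the chamber should be reasonably adequate.

Cell supply also looks ample. Ninety millilitres at OD600 0.3 contains roughly ten billion cells. At one to two square micrometres each, they cover 100 to 200 square centimetres, enough for two or three layers on a standard plate of about 57 square centimetres. Donor, helper and recipient should therefore touch, provided they are actually deposited on the agar. Sixteen hours then allows for both transfers, helper to donor and donor to recipient, since each can occur within an hour or two.

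The liquid is more troublesome. One millilitre over that plate forms a film about 175 micrometres deep, while the cells total only some 10 to 30 microlitres. Until the water disappears, they remain suspended at a few percent by volume. RK2 transfers far better on solid surfaces than in liquid, where its mating pairs are fragile. A dried plate readily absorbs 100 to 200 microlitres, but these plates will be sleeved just after setting, retain nearly all their water, and receive five to ten times that amount. Evaporation under a lid is slow, so much of the mating period could pass in liquid. The no-donor control would not reveal this loss, and the result could simply be too few independent transconjugants.

Wet plates are therefore a likely limit on coverage, although the size of the penalty is uncertain. Pour on Monday, but dry the plates with lids ajar in the chamber until the surface is matt and a spare absorbs the intended volume within about twenty minutes, and only then sleeve them. On Wednesday, resuspend each combined pellet in about 200 microlitres, so that it soaks in fully before incubation. Keep the remaining mating and selection steps as proposed.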